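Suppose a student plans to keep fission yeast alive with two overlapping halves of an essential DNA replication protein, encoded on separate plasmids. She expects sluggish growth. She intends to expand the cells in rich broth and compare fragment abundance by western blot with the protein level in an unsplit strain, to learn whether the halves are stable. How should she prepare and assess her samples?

**Does survival guarantee that the protein stays split?**

No. An intact copy would also sustain the cells. In budding yeast with overlapping Tim44 halves, whole protein can reappear after one nonselective night. Her system needs checking for the same risk.

**How should she grow the cells?**

She should begin by selecting for both plasmids on every plate and in every culture, harvesting in log phase.

**Which samples should she accept?**

She should blot every preparation beside the unsplit control, using antibodies recognising both halves and the whole protein, and keep only those without a full-length band.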